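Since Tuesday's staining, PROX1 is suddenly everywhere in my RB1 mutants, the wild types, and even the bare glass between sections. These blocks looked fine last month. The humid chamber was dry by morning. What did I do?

Most likely the antibody dried onto the slides overnight. Bare glass contains no PROX1, so that signal is deposited reagent, and your blocks should be fine. In order of likelihood, the causes are:

1. The slides dried out, which typically leaves a film or tide marks. Restain fresh sections with 200 to 300 µL per slide inside a hydrophobic barrier, or under a Parafilm coverslip. Incubate level at 4°C in a sealed box with soaked towels, and keep sections wet between steps.

2. An antibody has aggregated, which gives bright specks. Spin both antibodies at 10,000 g or more for five to ten minutes, pipette from the top, and use fresh, filtered blocking buffer.

3. The dilution was wrong or a reagent changed, which usually gives an even haze. Compare Tuesday's calculations, lots and imaging settings with last month's.

Before repeating the whole set, stain two wild-type slides, one without primary, and image at last month's exposure. If PROX1 is back in a subset of nuclei and the glass is dark, carry on. If the no-primary slide glows, replace the secondary and buffer. If only the fully stained slide is dirty, try a fresh primary aliquot.

Don't score Tuesday's slides, since dried antibody rarely washes off. Wrapping the chamber lid in Parafilm should prevent a repeat.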